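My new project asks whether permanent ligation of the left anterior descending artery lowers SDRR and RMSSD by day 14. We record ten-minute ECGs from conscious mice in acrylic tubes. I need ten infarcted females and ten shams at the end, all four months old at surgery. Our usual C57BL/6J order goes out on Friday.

I should change that order. Restrained C57BL/6 mice have so little variability that infarction barely lowers it, inviting a false negative. C57BL/6 × 129 F1 hybrids begin three to four times higher and can drop by about 60–80%. I will choose B6129SF1/J and budget twenty females for ligation, expecting to lose half, plus the shams. Findings vary among labs, so before operating I will record both strains in our tubes, confirm a severalfold hybrid advantage, and check that ten per group could detect a smaller drop.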